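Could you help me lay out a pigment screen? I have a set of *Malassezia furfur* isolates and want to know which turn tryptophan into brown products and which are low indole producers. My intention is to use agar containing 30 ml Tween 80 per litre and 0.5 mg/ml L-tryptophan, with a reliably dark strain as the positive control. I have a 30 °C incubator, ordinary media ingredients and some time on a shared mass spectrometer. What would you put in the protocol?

Change the base first, because Tween 80 agar can give false low producers. Strain CBS14141 looks weak on it at up to 0.5 mg/ml tryptophan but browns dose-dependently on peptone-free modified Dixon (mDixon) or minimal agar. CBS1878 browns on all three. A dark control thus cannot tell you that the agar suits your other isolates.

1. Prepare either base with 20 g agar per litre. For peptone-free mDixon, each litre takes 36 g malt extract, 10 g desiccated ox bile, 10 ml Tween 40 and 2 ml glycerol. For minimal medium, each litre takes 15 g glucose, 1 g KH2PO4, 0.5 g KCl, 0.5 g MgSO4, 4 ml Tween 60, 1 ml Tween 20 and 4 g ox bile. Leave out ammonium, which reduces pigment relative to growth in liquid minimal medium.

2. Put every isolate on plates with 0.1, 0.25 and 0.5 mg/ml L-tryptophan and on a plate with none. Incubate at 30 °C.

3. Read on days 4 and 8. Score browning of both colonies and agar against that isolate's tryptophan-free plate, so that you count only colour that depends on tryptophan.

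4. If you have older Tween 80 scores to verify, plate equal inocula on that agar and peptone-free mDixon together, with and without 0.5 mg/ml tryptophan. Tryptophan-dependent browning on mDixon alongside a pale Tween 80 plate at day 8 means the old medium underestimates that isolate.

5. Use your instrument time before describing anything as a low indole producer, since many indoles have no colour. Compare cultures grown with and without tryptophan by liquid chromatography–mass spectrometry. If aryl hydrocarbon receptor activation is your real interest, assay that instead.

Base your comparison on the mDixon or minimal plates, and enter "unclassified" for any pale isolate that has seen nothing but Tween 80 agar.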